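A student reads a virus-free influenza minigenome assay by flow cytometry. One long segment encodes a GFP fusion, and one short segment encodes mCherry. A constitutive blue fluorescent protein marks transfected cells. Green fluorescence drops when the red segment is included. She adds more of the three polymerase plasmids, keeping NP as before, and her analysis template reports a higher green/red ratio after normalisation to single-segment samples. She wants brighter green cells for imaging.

Question 1. Does the higher ratio mean that she has brighter green cells?

It does not establish that. Increasing polymerase without NP can reduce expression, with the long template suffering most. Her ratio is normalised to single-segment samples, so it can rise because green alone has dimmed, even if green in the mixed sample has also dimmed. Using a cytometer does not change this arithmetic. She has rescued green only if its actual intensity increases in samples containing both segments.

Question 2. What should she run and calculate?

She should prepare baseline, extra NP, extra polymerase, and all four support plasmids increased in proportion, filling to equal DNA with empty vector. Each condition needs replicated green-only, red-only and mixed samples.

With instrument settings fixed, she should gate on blue cells and record background-subtracted mean intensities. Gating on green would discard the cells that had become too dim. Dividing each intensity by its baseline counterpart gives the change in output.

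Within each condition, balance is R = (green mixed / red mixed) / (green alone / red alone). A value below one favours red. Whenever R rises, she should inspect all four intensities, and she should distrust R if green approaches autofluorescence.

The proportional increase is her best starting candidate, even if NP by itself does nothing. NP may become scarce only when polymerase rises. That mechanism is unproven and the expectation comes from one luciferase system, so her own pilot must establish any gain in brightness. She cannot calculate it from R.

Question 3. Should she discard dim samples with extra polymerase as failed transfections?

Dimness is not enough, because it may be the real response. She should check the blue marker, agreement among replicates and baseline samples transfected in parallel. Red cannot certify the transfection, since that segment competes with green and also depends on the viral polymerase.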